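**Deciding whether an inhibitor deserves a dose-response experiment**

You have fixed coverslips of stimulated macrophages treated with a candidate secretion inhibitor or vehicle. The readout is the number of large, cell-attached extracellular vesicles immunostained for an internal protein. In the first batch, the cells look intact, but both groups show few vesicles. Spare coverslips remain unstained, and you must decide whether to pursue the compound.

**Likely cause:** Staining may have stripped both groups and hidden any difference. Fixed vesicles can detach in 0.01% SDS with 0.004% Triton X-100, far below the customary 0.1% Triton.

**Remedy:** Postpone the decision and process the spares identically.

1. Record vesicles per cell under transmitted light.
2. Combine 150 µL of 0.1% SDS, 60 µL of 0.1% Triton and 9.79 mL of PBS, giving 0.0015% SDS and 0.0006% Triton.
3. Leave this on for 8 minutes at room temperature, then rinse once without pipetting onto the cells.
4. Exclude detergent from blocking, antibody and wash solutions.
5. Count vesicles above 0.5 µm in confocal stacks, rejecting DAPI-positive bodies.
6. Recount under transmitted light and divide by the starting value to obtain each group's retention.

**Interpretation:** Allow for losing something like half even now. Stained counts understate the starting numbers, and unequal retention can imitate or mask inhibition. Support for this recipe is limited to one cell line and marker, so confirm that internal signal exceeds no-detergent and isotype controls.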